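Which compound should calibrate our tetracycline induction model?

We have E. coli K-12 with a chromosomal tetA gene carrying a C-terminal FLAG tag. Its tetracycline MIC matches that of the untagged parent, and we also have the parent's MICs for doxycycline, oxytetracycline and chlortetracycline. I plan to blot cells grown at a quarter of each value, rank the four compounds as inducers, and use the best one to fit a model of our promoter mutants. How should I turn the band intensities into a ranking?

Best answer: The usual approach is to accept the tag after checking one drug, then rank normalised bands at a fixed fraction of the parent's MICs. But a tag can spare resistance to one compound while costing eightfold against its analogue. Your quarter-MIC dose would then be twice the real MIC, and a good inducer could rank last because the cells had stopped growing. Evidence for such uneven losses is narrow and doesn't tell us how common they are, so check your construct before ranking anything.

1. Measure MICs for the parent, the FLAG strain and a tetA knockout together on all four compounds. Use twofold dilutions from the knockout's MIC to twice the parent's. If wells are scarce, tailor each strain's range and keep every drug. Expect the tagged MIC to be equal or lower, so centre its range about fourfold below the parent and reach at least 32-fold below.

2. For each compound, calculate loss (parent MIC / tagged MIC) and retained protection (tagged MIC / knockout MIC). Believe a single twofold step only if it repeats.

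3. Keep the reporter if it clearly protects against all four, even with some loss. Eightfold protection is a rough guide, not a validated cutoff. Redesign the tag if the strain approaches the knockout or your model needs native pump activity.

4. Build each dose series from the FLAG strain's own MIC, reaching down to around 1% or lower. Collect growth curves alongside the blots. Induction can peak far below the MIC and fade as growth suffers, so find each compound's window and then rank the normalised peaks.

5. Compare the promoter mutants with the FLAG strain they came from, and report the tag's cost for each drug separately.

6. Check tetA transcript levels across doses in the untagged parent. An impaired protein can shift the induction curve, and your model would inherit that shift.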